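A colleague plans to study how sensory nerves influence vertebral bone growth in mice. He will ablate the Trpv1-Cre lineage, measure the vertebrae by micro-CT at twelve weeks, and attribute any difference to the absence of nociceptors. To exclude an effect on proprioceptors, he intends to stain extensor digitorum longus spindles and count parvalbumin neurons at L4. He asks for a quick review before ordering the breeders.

The proposed controls leave out the proprioceptors closest to the bones being measured. In newborn mice, the Trpv1-Cre lineage includes some proprioceptors that innervate back muscles and synapse in the median motor column. A leg muscle misses them, and their subtype accounts for only around a tenth of proprioceptors at L3-L4. Both controls could pass even if these cells died.

The pattern at twelve weeks needs its own map. Add a Trpv1-Cre; Ai14 cohort of that age, and look for red parvalbumin neurons in thoracic and lumbar ganglia and red VGLUT1 boutons on ChAT-positive cells in both motor columns. If proprioceptors are labeled, start with littermate comparisons of erector spinae endings, median column boutons and T6-T9 counts, keeping the leg measurements. An unchanged thoracic total would not settle the matter, since it may be too insensitive.

An effect of this ablation on posture is unproven, so it should not be offered as the explanation for a bone difference either. I recommend adding these tissues and attributing any phenotype to loss of the Trpv1 lineage until the comparisons support something narrower.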